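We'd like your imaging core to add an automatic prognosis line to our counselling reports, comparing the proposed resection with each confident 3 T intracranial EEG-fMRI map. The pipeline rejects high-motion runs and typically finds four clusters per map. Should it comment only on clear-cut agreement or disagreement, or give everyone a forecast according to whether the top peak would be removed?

Head movement is the usual concern, but your pipeline already screens for it. We are more wary of giving one forecast to a varied group, since an average can hide sharply different behaviour among its members. Biochemists see this when one antibody detects two forms of a protein: one falls, the other rises, and the band describes neither.

Your two forms are plans that miss every cluster and plans that take a weaker one. The first suggest failure, whereas the second often end well. A shared forecast would be less reliable, and could discourage someone from worthwhile surgery.

We recommend your first option. Print "suggests poor outcome" only when no significant cluster would be resected, and "indeterminate" for partial matches. Where the peak would be removed, state that success is not assured. The evidence is retrospective and labs disagree, so please check both rules against your previous patients' cavities and outcomes before any line reaches a consultation.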